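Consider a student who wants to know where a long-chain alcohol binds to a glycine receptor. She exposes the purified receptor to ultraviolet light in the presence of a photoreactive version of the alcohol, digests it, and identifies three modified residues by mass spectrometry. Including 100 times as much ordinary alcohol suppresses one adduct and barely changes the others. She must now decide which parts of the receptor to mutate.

The suppressed site gains priority, but the other two remain unresolved. Genuine pockets can stay labeled when the probe binds more tightly than its parent or lodges alongside it, although how often this happens is unknown. She should titrate the probe and favor sites whose labeled fraction rises early and levels off. An unprotected site that does so reproducibly deserves mutagenesis if structures, simulations or functional data also indicate a pocket. That pocket may lie one or two helical turns from the adduct, so she should dock both ligands and mutate its lining.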